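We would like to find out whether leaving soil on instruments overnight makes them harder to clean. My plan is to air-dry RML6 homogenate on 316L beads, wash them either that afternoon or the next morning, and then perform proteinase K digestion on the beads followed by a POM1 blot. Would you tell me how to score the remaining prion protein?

Ordinarily you would require bands to drop by about 6–8 kDa, but here that would make real contamination look like failed digestion. On these beads, resistant protein survives as dimmer bands at its starting position.

Give each waiting time its own uninfected beads, handled identically throughout. Their signal must vanish with digestion, and undried infected homogenate digested in suspension must still shift. Should either check fail, adjust the digestion and rerun it. When both pass, score whatever prion protein persists on infected beads as residual contamination, with or without a shift.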